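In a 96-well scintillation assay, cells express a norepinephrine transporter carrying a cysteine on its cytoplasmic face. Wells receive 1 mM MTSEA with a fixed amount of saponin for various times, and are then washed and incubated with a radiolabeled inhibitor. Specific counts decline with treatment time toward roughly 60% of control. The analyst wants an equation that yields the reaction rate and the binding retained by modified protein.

The cysteine faces inward, yet only one saponin dose was used. Even millimolar MTSEA cannot be assumed to get inside, so access belongs in the equation.

Suppose a fraction A of transporters sees reagent at concentration C. These react at rate kC, leaving exp(−kCt) of them unmodified at time t. If modification removes a fraction E of binding, the well shows inhibition I = A × E × [1 − exp(−kCt)].

The plateau gives only A × E. A value of 0.4 fits complete access with a partial effect just as well as 40% access with complete inactivation. Slow entry also lowers internal C, understating k.

Detergent changes A, so repeat the time course across saponin doses, normalizing to MTSEA-free wells at each. Choose the lowest dose beyond which inhibition stops increasing, and confirm that specific binding survives there. If more MTSEA also leaves the plateau unchanged, it estimates E. Divide the fitted decay constant, in s⁻¹, by molar C to obtain k, and verify that the parent lacking the cysteine reacts much more slowly.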